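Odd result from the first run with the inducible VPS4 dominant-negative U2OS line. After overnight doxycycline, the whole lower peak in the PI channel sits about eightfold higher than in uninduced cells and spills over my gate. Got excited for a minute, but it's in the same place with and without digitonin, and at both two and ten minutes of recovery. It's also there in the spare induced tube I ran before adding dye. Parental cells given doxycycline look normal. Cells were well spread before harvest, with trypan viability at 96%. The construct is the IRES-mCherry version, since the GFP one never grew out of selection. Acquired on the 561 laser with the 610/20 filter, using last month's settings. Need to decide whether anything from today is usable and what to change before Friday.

You're almost certainly seeing mCherry. The 561 laser and 610/20 filter detect it very well, and your induced tube without dye shows that the shift isn't PI uptake.

Today's percentages aren't usable with the old gate. If the induced samples still have a clearly separate, on-scale PI-bright peak, regate using induced, uninjured cells with PI and treat the result as preliminary, since weakly stained cells will be hidden. If the peaks overlap, repeat it. Compensation can't separate two signals in one detector.

For Friday, I'd switch to DAPI at about 0.5 to 1 µg/mL on the 405 laser with a 450/50 filter. SYTOX Blue at 1 µM also works there. Without a violet laser, use SYTOX Green, starting around 30 nM on the 488 with 530/30. Run a short digitonin titration beforehand, with and without calcium, and compare the new dye with PI in parental cells, since they may not score identical fractions.

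Bring unstained induced and uninduced cells, fully permeabilized parental cells with dye as the single-color control, and parental cells with doxycycline. Include uninjured and calcium-free injured samples for both induction states. The calcium-free dose response helps distinguish poorer repair from greater digitonin sensitivity, which matters because dominant-negative VPS4 disturbs cholesterol trafficking.

You can then use mCherry to your advantage. Split the induced cells into low, middle and high expressers, comparing each with the same gate in the uninjured tube, and check that injury doesn't shift cells between gates, since soluble mCherry can leak out. A defect that increases with expression would be good evidence for a real effect.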